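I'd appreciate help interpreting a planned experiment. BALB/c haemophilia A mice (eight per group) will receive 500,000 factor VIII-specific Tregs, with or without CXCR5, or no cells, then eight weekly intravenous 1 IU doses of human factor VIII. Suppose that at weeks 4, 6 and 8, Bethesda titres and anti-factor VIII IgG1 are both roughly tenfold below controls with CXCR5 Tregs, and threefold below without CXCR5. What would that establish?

Let's start with what each assay assumes. An IgG1 ELISA represents the whole response only if IgG1 dominates and stays dominant. That is a good starting assumption for BALB/c mice given intravenous human factor VIII, but Tregs acting in follicles could conceivably redirect switching towards IgG2a or IgG2b. We would then see less IgG1 without less antibody.

For that to explain our result, the replacement antibodies would have to make up most of a tenfold loss. The Bethesda assay measures neutralisation of clotting activity regardless of subclass, so it would detect them, yet it falls by the same factor. We would need a simultaneous switch to non-neutralising specificities, and changing the constant region does not do that. Some shift in subclass remains possible, but it cannot account for the loss of inhibitors.

Next, the Bethesda assay was developed for human plasma and assumes that the sample contributes little factor VIII of its own. Does ours qualify? These mice have essentially no endogenous activity, and injected human factor VIII has a half-life of hours, so ordinary bleeds taken before the next weekly dose contain too little to matter. All groups also share the same plasma background and dosing, and an unrelated assay gives the same ranking at three time points.

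We would therefore conclude that these Tregs suppress inhibitor formation and the anti-factor VIII IgG1 response through week 8 of continued exposure, and that adding CXCR5 gives roughly threefold further suppression at the same cell dose. The subclass concern does not change that reading. Whether the advantage comes from follicular homing, and whether tolerance persists beyond this period, would need tissue analysis and later rechallenge, respectively.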